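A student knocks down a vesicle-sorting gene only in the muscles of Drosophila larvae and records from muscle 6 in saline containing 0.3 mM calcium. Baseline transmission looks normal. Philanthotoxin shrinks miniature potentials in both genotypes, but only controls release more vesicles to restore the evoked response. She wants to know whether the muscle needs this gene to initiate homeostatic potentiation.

Start from what the electrode measures. Mean evoked amplitude E equals mean miniature amplitude q times quantal content m, so m = E/q. If the toxin halves q, restoring E requires m to double.

That doubling requires two events. The synapse must induce compensation, and the terminal must express it in the recording saline. Failure of either leaves m unchanged. Because expression can fail in low calcium alone, even after a muscle-only knockdown with a normal baseline, her result cannot identify the failing event.

It follows that she must first retest at the roughly physiological 1.5 mM, measuring m in both genotypes with and without toxin. Magnesium stays fixed, and two-electrode voltage clamp avoids the nonlinear summation of large potentials.

Raising calcium throughout could affect both events, so she must next vary them separately by incubating with toxin at 0.3 mM, switching to 1.5 mM and recording immediately. Full compensation argues for intact induction with calcium-sensitive expression. Failure everywhere, while controls compensate, shows a requirement across that range but leaves the stage unknown.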